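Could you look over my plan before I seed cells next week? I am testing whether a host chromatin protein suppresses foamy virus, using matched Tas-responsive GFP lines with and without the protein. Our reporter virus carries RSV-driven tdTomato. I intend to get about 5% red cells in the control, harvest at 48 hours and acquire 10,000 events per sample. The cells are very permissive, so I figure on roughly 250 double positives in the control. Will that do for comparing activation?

Resize the run on the assumption that about a tenth of your red cells will be green. You have assumed half, but RSV can drive tdTomato from silent or defective genomes, while Tas has to start from a weak internal promoter. Permissive cells do not remove that gap, so your 250 events could be nearer 50. Keep this virus, though, since a Tas-linked marker would make the inactive infections invisible.

Next, try a small, low-multiplicity infection in both lines. Read off the fraction that is red, f, and the share of those that are green, p. My suggested tenth rests on just one experimental system, so trust your pilot over it.

Then acquire N = k/(f × p) cells for k double positives. Your 250 would take 50,000 control cells and give about 6% relative error, from sqrt((1 − p)/k). Work out the other line separately. Should the protein cut f threefold and p tenfold, you would need 1.5 million cells, so seed accordingly.

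Present the red titer and p side by side. Suppression of the internal promoter should show mostly as a smaller p. If you later use a linked reporter, look for a lower titer, because overlap can stay high despite strong suppression.

Include three checks:

1. Express linked RFP and Tas constitutively from an unrelated vector. Mostly green recipients show that the indicator works, although this may deliver more Tas than the virus does.
2. Give both lines a single-cycle vector carrying constitutive drug resistance, with an integrase inhibitor control. Similar resistant colony counts point to an effect on expression rather than integration.
3. Add the integrase inhibitor to duplicate infections at 24 hours. Your 48-hour numbers should hold if spread is not contributing.

Finally, reserve the word "latent" until you have shown reactivation. Red-only cells could also reflect defective genomes or interference from the inserted cassette.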